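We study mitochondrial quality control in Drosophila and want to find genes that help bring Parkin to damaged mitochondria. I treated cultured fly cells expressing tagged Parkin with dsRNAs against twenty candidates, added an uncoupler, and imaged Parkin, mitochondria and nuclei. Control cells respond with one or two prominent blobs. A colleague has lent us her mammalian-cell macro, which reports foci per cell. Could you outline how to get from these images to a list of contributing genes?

The most useful change is to have the macro measure how large and bright those blobs are. RNAi often removes only part of a gene's activity. A cell recruiting less Parkin may still form its single blob, leaving the number of foci unchanged. A clear count increase with uncoupler does not show that you could detect such a cell.

First, browse control dsRNA wells with and without uncoupler. Verify that responders typically have a few large objects and that the macro does not reject them as oversized. If so, designate area and relative intensity as primary now, before examining candidates. Counting would be reasonable if you found many separate foci instead.

Second, add up the blob areas within each cell. Obtain relative intensity by dividing mean blob fluorescence by mean fluorescence in that cell's other cytoplasmic pixels. This helps compensate for variable reporter levels. Give empty cells zero area, leave their ratio missing, and tabulate how common they are.

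Third, assess each measure with (median₁ − median₂)/√(MAD₁² + MAD₂²), comparing uncoupled and resting wells. Each MAD is 1.4826 times the median absolute deviation across those wells. The approach has only narrow support, from mammalian cells, so also check that a lower uncoupler dose reads between the extremes in yours.

Fourth, sample several times after uncoupling. The mammalian schedule may be too early, and some knockdowns may simply slow recruitment.

Fifth, retest candidates at several dsRNA doses, with and without uncoupler, on independently prepared plates. Present counts beside both primary measures.

Shortlist genes whose depletion reproducibly lowers area and intensity, even when counts hold steady. Before attributing this to recruitment, look for cell loss and examine the mitochondria, because a gene that controls their clustering could alter blob area too. State the time point to which each conclusion applies.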